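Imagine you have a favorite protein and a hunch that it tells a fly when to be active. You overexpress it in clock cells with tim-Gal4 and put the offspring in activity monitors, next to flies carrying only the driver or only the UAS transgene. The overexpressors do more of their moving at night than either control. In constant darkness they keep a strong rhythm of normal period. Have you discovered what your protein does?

You can't tell yet. Ask yourselves which of those controls is making a Gal4-driven protein. Neither is. With tim-Gal4, even β-galactosidase or luciferase can move activity between day and night while period and rhythm strength stay normal. Your whole effect could come from making extra protein, and more flies would only measure it more precisely.

So cross the same driver to UAS-lacZ and UAS-luciferase, matching background, copy number and, if you can, vector and insertion site. Record them alongside your overexpressors and every parental control. For each fly, take mean day activity minus mean night activity and divide by their sum, keeping light-dark and constant darkness separate.

Now comes the comparison that matters. Using ANOVA with Tukey's test, ask whether your protein differs consistently from both unrelated proteins as well as from its parents. Check that the UAS-only lines don't explain the difference. Only then may you say "specific." If the unrelated proteins reproduce the shift, you have no evidence of a specific effect.

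Our knowledge here is limited to males and this driver, so let your own controls show you the artifact's size.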